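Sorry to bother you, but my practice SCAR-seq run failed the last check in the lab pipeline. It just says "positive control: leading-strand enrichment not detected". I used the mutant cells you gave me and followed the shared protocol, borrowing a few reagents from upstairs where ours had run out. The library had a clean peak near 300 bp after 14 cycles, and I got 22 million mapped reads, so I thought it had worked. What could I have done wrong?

It's no bother, and you may have done nothing wrong. My first suspect is a borrowed adapter or library kit. IDT xGen UDI-UMI adapters can read out the nascent strand's complement, swapping leading and lagging. That isn't a given for every kit, so plot the partition around initiation zones beside a good lab run.

If it's mirrored, check what you borrowed. Confirm the mutant and antibody too, since in MCM2-2A parental marks go leading and new marks go lagging. Then rerun with either the pipeline's strand setting corrected or the usual score multiplied by −1, giving (R − F)/(R + F) for reverse and forward counts. Doing both cancels the fix.

If it's flat, suspect parental strand carryover or poor EdU capture, both of which can still give lovely libraries. Repeat with fresh sodium hydroxide and ascorbate, plus a no-EdU control. If that stays flat, we should genotype the cells.

Photograph the borrowed tubes' labels now, and keep any leftover ChIP DNA so you needn't start again.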